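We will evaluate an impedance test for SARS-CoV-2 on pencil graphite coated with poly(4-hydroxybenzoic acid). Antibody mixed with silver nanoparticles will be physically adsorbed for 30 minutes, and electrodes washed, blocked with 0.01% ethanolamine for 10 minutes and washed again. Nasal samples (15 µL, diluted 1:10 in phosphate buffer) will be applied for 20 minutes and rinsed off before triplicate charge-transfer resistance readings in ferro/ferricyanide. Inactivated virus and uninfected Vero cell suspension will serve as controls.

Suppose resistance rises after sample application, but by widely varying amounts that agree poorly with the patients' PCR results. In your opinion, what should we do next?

Charge-transfer resistance rises whenever something obstructs ferro/ferricyanide, so my main concern is what else sticks to your electrode. Ethanolamine normally caps activated esters, but you have no activation step. At 0.01%, this small molecule will do little to cover exposed graphite, polymer and silver.

Even diluted tenfold, nasal samples could contain roughly tens to hundreds of micrograms of protein per millilitre. Your 15 µL would then carry around a microgram, whereas a monolayer on a few square millimetres takes about ten nanograms. Mucins and other proteins vary between patients and greatly outweigh viral antigen, so fouling could easily dominate. Neither control tests this, since neither contains nasal material.

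Electrode variation could add scatter too, and triplicate readings of one electrode would not reveal it. It would be the main explanation only if separate electrodes given the same sample disagreed as much as different patients do.

I would pause patient testing and check for fouling, the likeliest cause. Apply several individual PCR-negative nasal samples, with and without spiked inactivated virus, to electrodes carrying either your antibody or an irrelevant isotype-matched one, measuring each before and after. Large, donor-dependent rises on both surfaces without virus would confirm it. Alongside, compare ethanolamine with about 1% BSA or casein for 30 to 60 minutes, adding a mild Tween rinse and checking that the specific response survives. Resume the PCR comparison only when negatives give small, consistent changes and spiked samples separate clearly, setting your cutoff from negative nasal samples.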